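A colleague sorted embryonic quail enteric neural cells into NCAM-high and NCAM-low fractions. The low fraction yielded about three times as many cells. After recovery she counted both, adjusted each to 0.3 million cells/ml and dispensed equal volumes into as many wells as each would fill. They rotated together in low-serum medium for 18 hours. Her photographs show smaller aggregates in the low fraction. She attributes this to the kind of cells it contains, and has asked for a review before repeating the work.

Her reading is reasonable, and a direct comparison of diameters is the right analysis.

Cell supply can confuse such a comparison when the more plentiful fraction is cultured at a higher concentration. Above roughly 0.5 million cells/ml, these cells tend to form smaller and far more numerous aggregates, which could be mistaken for a property of the fraction. However, she set both fractions to 0.3 million cells/ml after recovery. The larger yield simply filled more wells, so she needs no density correction or dilution series.

She should complete the work as follows.

1. Repeat with independent cell preparations, keeping the same concentration, volume, rotation speed and harvest time for both fractions.

2. Write down which objects will be measured, and code the samples so that the person measuring cannot identify them.

3. Let each sample settle for five minutes. Move the bottom 20 µl to a non-adhesive dish and swirl to gather the aggregates in the middle.

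4. Photograph under 20× phase contrast, taking enough fields to measure at least 50 aggregates per fraction from each preparation. Record small or loose clusters separately.

5. Calculate the mean diameter for each fraction, and subtract the NCAM-low mean from the NCAM-high mean within each preparation. Report the average difference and its confidence interval, with preparations as the replicates.

6. If she also wants aggregate totals, tile entire samples, because the centred fields will not represent the whole culture.

Larger aggregates are expected from the neuron-enriched, NCAM-high fraction. If her difference holds across preparations, she can report it as an effect of cell composition, as she proposed.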